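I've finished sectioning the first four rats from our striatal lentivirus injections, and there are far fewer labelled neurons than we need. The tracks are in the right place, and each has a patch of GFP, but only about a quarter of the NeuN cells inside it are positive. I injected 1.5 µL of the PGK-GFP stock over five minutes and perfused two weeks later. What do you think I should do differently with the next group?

Before changing the injections, stain spare sections with an anti-GFP antibody, alongside NeuN and an astrocyte marker such as Sox9 or S100β. PGK is a modest promoter and fixation dims GFP, so if you counted native fluorescence, my first bet is that you have more transduced neurons than you can see. Count in confocal sections, using uninjected striatum to set the background.

If staining reveals many more neurons, delivery is fine, and you only need a stronger cassette if the experiment demands higher expression. If much of the GFP is in glia, switch to a synapsin or CaMKII promoter with a WPRE, which favours neuronal expression, although it won't change which cells the virus enters. If few cells of any type are labelled, suspect the dose. Re-titre an aliquot handled just as on surgery day, and aim for a VSV-G stock near 10⁹ transducing units per mL, freshly thawed and kept on ice. Should you also see NeuN loss or heavy Iba1 staining beyond the track, get a cleaner, sucrose-purified preparation.

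For the next group, I'd inject 2 to 3 µL per site at 0.2 µL per minute through a fine needle or glass pipette, split between two depths about 1 mm apart. Wait five to ten minutes before withdrawing slowly, and perfuse at three to four weeks. Your rate and timing were reasonable, so expect modest gains from those changes, and extra volume will mostly enlarge the patch. Titre and promoter are more likely to raise the fraction within it. Look for GFP up the track or along the corpus callosum in your existing sections, which would indicate reflux.

If titre and promoter check out and you don't need intact perineuronal nets, try mixing fresh bovine testicular hyaluronidase with the virus, at 4 U per 2 µL injection. It loosens the matrix around neurons and, in cortex, can modestly raise the fraction labelled without widening the patch. The benefit in striatum is uncertain and high doses are toxic, so check labelling and neuron survival against virus alone.

Before committing the cohort, compare the current and revised preparations in opposite hemispheres of three rats. If you need most neurons across a large part of the striatum and the whole cassette fits within about 4.7 kb, I'd move to AAV1 or AAV5 with a synapsin promoter.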